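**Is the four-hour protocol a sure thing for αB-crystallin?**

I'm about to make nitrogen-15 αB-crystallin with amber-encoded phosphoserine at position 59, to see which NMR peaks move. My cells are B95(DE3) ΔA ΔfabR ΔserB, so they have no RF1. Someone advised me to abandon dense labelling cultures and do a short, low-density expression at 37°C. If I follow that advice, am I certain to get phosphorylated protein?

**Best answer:** Expect it to work, though not to reach 100%. In your strain, dense labelling yields plenty of full-length protein that mostly lacks phosphate. Switching gives roughly 80–90% phosphorylation or better with GFP, and works for amelogenin too.

Use complete labelled medium at 37°C, induce with 0.11 mM IPTG near OD600 0.8, and harvest about 4 hours later. Since crystallin is a new target, run a small unlabelled culture the same way. You should see nearly everything shifted above an unphosphorylated control on Phos-tag. When you do, repeat it with the labelled medium.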